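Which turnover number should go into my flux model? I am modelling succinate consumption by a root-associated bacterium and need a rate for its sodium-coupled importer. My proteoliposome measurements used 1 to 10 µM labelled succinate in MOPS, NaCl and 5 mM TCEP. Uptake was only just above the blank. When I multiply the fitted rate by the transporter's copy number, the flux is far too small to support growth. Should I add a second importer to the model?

Best answer: Rates like yours come from label accumulating in vesicles while the transporter is exposed to every ingredient of the buffer. Any inhibition passes straight into the fitted constants, and from there into your model.

Your likeliest culprit is TCEP. Although it looks oversized beside succinate, it is a flexible tricarboxylate, and 5 mM can suppress a dicarboxylate carrier almost completely. A second importer might merely compensate for your reductant.

Measure initial rates from one liposome batch without reductant, with 5 mM β-mercaptoethanol, and with 0.1, 0.5, 2 and 5 mM TCEP. Check pH after all additions, equalise sodium and potassium, and subtract protein-free blanks. If only the higher TCEP concentrations depress uptake, redo the whole succinate curve, up to saturation, in a condition that matches the reductant-free rate. Put those constants in the model.

Do not rescue the old numbers with a competitive correction. Counts near the blank constrain a fit badly, and the mechanism is unsettled. The effect is also established for just one transporter, so let these controls decide whether it applies to yours.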